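Many measurements approach their maximum long before the activity behind them does. The receptor US28 offers an example: cells can carry too little to detect on a protein blot and still signal strongly, probably because a few receptors nearly fill the pathway's capacity. Near such a limit, output says little about how much has been lost.

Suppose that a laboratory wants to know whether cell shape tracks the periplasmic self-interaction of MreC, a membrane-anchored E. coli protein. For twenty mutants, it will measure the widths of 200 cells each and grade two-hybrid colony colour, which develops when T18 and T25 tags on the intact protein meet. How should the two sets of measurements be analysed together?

Any analysis assumes that colour falls when binding does. Yet binding here corresponds to the amount of receptor, and colour to its stubborn signal. Full-length MreC fusions can stay strongly positive despite real defects, perhaps because anchoring concentrates them enough to saturate the reporter, or because other proteins bridge them. The scores would bunch at the top, and shape would seem unrelated to self-interaction.

The interaction scores should instead come from residues 33–367, freed from the anchor and expressed in the cytoplasm without a signal peptide. Use N-terminal tags, mutate both copies, and make sure that wild type stands well above empty vectors. Exclude negatives that an immunoblot shows to be degraded. Because plate colour is qualitative, group the remaining mutants as reduced or unchanged. Weaker self-interaction can accompany either activation or inactivation of MreC, so plot each mutant's width individually within the groups defined by the isolated domain.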